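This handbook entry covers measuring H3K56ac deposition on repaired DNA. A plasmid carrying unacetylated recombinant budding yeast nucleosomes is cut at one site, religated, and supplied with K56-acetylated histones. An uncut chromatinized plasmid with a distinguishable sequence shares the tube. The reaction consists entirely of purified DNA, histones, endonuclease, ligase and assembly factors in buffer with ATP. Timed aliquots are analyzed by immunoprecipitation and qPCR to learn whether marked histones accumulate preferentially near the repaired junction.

Use an ordinary time course of H3K56ac normalized to H3. In living yeast, this ratio can stay flat at a repaired break because sirtuins appear to remove the mark soon after it arrives, and nicotinamide is needed to reveal a transient rise. This purified mixture contains neither sirtuins nor the NAD+ they require. Deposited histones keep their acetyl groups, so an inhibitor arm is unnecessary.

1. Take one aliquot before cutting and another immediately after adding the marked histones. These establish the starting occupancy and the background signal.
2. Measure cleavage and ligation across the time course. Deposition can be related to repair only if you know when, and how much, DNA was rejoined.
3. Collect and crosslink aliquots before, during and after the appearance of ligated product. Treat them identically so that differences in fixation do not mimic differences in loading.
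4. Split each aliquot into input, an H3K56ac IP and a total H3 IP. Using the same material makes the two recoveries comparable.
5. Include a reaction supplied with unacetylated histones. It shows how much signal comes from the antibody binding unmodified H3.
6. Amplify a site near the junction and a site on the uncut plasmid. The second site reports loading that occurs independently of repair.
7. Calculate R = (H3K56ac IP/input)/(H3 IP/input) at each site, and plot both over time alongside total H3. This separates a change in the marked share of histones from a change in overall occupancy.
8. Interpret the curves directly, using independent reactions to judge variability. A greater increase at the junction indicates preferential deposition on repaired DNA. If ligation and both IPs worked, a flat ratio means that little marked histone was incorporated, within the sensitivity of the assay. In that case, check the histone preparation and the activity of the assembly factors.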